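Dear colleague,

A hasty observer would say that yeast nuclei staining more brightly for RPA, which coats single-stranded DNA, have trimmed their broken DNA further. But RPA also forms unexplained clumps, even where trimming is impossible, and these add brightness.

A generous DNA yield from freshly harvested Eimeria, a gut parasite, misleads too. Almost none may be parasite DNA, probably because host and bacterial DNA survives cleaning. Each measurement sums several things and is read as just one.

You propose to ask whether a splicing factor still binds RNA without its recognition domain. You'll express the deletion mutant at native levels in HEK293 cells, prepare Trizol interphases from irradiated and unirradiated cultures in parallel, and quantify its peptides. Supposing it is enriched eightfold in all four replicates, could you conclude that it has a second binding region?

Those peptides also report a sum. Crosslinked mutant is your trimmed DNA or parasite genome, while free mutant is your clump or contaminant, and matters most when real binding is slight. You do have a control, but here is a fact the analogies won't supply: UV raises the recovery of free protein at the interphase. A culture extracted separately underestimates that background, so you could spend months mapping a region that doesn't exist. You would have only a UV-enriched candidate.

To go further, label the cultures by SILAC and combine equal amounts of irradiated and unirradiated cells before extraction, which equalizes carryover. Then, before any protease step, blot matched aliquots with and without RNase, using the full-length factor and β-tubulin as controls. Conclude that the mutant still binds only if RNase intensifies its band at the expected mass.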